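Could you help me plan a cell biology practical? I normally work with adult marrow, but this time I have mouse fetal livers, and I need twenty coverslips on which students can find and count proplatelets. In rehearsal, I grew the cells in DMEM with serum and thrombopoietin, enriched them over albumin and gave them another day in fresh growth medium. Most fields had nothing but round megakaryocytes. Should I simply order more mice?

Concluding that you need more animals would overlook what your existing cells may be able to do. Megakaryocytes must cycle repeatedly to mature, yet they put out proplatelets almost entirely during G1. Fresh serum on the last day works against that. Taking it away appears to keep them in G1, and a greater proportion then extend within a day.

Here is what I would do.

1. Give the liver cells three to four days in DMEM, 10% serum and 50 ng/mL thrombopoietin. Resist starving them sooner, which could restrict their ploidy.
2. Recover the large cells from your albumin gradient and rinse them carefully in medium lacking serum.
3. Transfer them directly to prewarmed, serum-free DMEM and seed the coverslips. This is the important change. It also applies if you return to marrow: use 100 U/mL hirudin during growth, but you can omit it once the serum is gone.
4. Take pictures every hour for 24 hours. Divide the megakaryocytes carrying proplatelets by all megakaryocytes and multiply by 100.
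5. Stain a coverslip for tubulin to make sure the students will be looking at true beaded proplatelets.

Rehearse this before committing the class to it, because the supporting work is from a single group and others have had mixed outcomes. Run three or more independent preparations in both media with the same thrombopoietin dose. Whether that supplement helps on the last day is uncertain, so try omitting it in spare wells. Count living cells and proplatelet-bearing cells outright, since a better percentage is useless if it only reflects round cells dying.

To see whether the cells are responding, stain for cyclin D1 at three hours and pericentrin at four. Expect brighter cyclin D1 and more cells with clustered centrosomes. Ki67 need not fall.

Finally, give the class a few coverslips kept in serum, because starvation makes tips smaller and more numerous.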